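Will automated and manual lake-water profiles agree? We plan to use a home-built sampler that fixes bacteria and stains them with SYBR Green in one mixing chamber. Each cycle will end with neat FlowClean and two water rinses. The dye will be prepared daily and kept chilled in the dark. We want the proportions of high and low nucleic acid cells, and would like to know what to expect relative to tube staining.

Best answer: Dye decay is the usual suspect in unattended runs, but fresh, cold, dark stock largely takes care of that.

What catches my eye is that staining happens on surfaces recently wetted by something meant to dissolve biological material. Small volumes tend to linger in valves and corners, and an incubation gives them time to work on whatever arrives next.

In automated DAPI staining of bacteria, FlowClean at full strength or 10% can change fingerprints despite a double rinse. Residual protease and detergent are probably responsible. Your dye, plumbing and organisms differ, so I would suspect a disagreement with tube staining without predicting its direction. If cells cross your fluorescence boundary, you could report a ratio that the lake never had.

Start with FlowClean at 1%, or 10 mL in 990 mL of ultrapure water. Run it through every wetted part up to and including the cytometer connection, then rinse twice. In the DAPI system this preserves the patterns, while neat cleaner is scarcely better than water at removing cells. Carryover there remains about 1–4%, so I wouldn't plan around 0.1% on your rig.

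To settle it, split a pre-fixed lake sample among tube staining, automation with water-only washing and automation with the 1% wash. If the wash is harmless, fluorescence and scatter should agree within replicate variation. Then alternate sample and ultrapure water for about ten pairs, and express each blank's concentration as a percentage of the sample before it.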